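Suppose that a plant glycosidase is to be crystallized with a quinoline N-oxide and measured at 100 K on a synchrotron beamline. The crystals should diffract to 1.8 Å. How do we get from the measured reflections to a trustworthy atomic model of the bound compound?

Reflections record what occupies the crystal during exposure. Restraints encode what was supplied. Combining them assumes that the two are identical, which fails in *Bacillus anthracis* IMP dehydrogenase, where a quinoline N-oxide's oxygen appears on carbon. The assumption therefore deserves checking here.

A built ligand biases the phases, so calculate the difference map before building, without site waters. With the ring oriented, bond lengths identify the attachment: oxygen density adjoining nitrogen means N-oxide, while density 1.2–1.4 Å from a neighboring carbon indicates migration. Hence deposit the supported species, reporting what was added and what was modeled.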